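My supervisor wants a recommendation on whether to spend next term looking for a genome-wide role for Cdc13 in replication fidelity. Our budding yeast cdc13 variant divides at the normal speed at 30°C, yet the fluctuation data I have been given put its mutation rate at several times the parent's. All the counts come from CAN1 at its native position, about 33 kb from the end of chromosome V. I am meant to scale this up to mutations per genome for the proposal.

Scaling up assumes that CAN1 represents the genome, so I need to settle that first. Healthy division does not confine a capping defect to the tip. A subset of cells can lose one strand for upwards of 70 kb, leaving the other very prone to mutation. That alone could give about sevenfold at native CAN1, fourfold at 50 kb and nothing by 90 kb. Most of the genome lies farther in, so my extrapolation could greatly overstate the burden.

The deciding experiment is to delete native CAN1 and reinsert it at roughly 50, 70, 100 and 250 kb in both backgrounds. I want the deepest site because the expected reach comes from just one allele and arm. I will run at least a dozen cultures per strain at 30°C, plate at 23°C, and obtain rates from μ = f/ln(Nμ), using resistant frequency f and final cell count N.

An excess that declines inward and requires REV3 would point to local single-strand exposure. I will recommend the fidelity project only if the medians and their 95% intervals support an increase at the interior sites too.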